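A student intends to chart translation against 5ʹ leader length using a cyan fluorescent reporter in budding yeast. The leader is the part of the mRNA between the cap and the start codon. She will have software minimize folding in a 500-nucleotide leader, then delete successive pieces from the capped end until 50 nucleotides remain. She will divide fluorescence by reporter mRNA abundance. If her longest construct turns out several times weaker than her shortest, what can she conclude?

Data like these come from constructs that differ in several ways at once. Each deletion shortens the leader, removes whatever motifs lay in that piece, and puts new sequence beside the cap. The plot nevertheless displays every effect along an axis labeled length.

**Question 1. Would her decline measure the cost of length?**

It would not do so by itself. In budding yeast, predicted unstructured leaders built her way reduce translation about eightfold from 50 to 500 nucleotides. Leaders lacking known repressive cytosine-rich motifs and sharing a constant cap end reduce it about twofold. Those sizes belong to one reporter and laboratory strain background. Accumulating motifs are the likely reason for the gap, although the changing cap end could also explain it.

**Question 2. How should she construct the series?**

She should minimize pairing while barring those motifs and upstream start codons everywhere, junctions included. She should keep nucleotides 1 to 50 unchanged and add 50 at a time to the leader's 3ʹ end until it reaches 500, leaving the immediate start codon context intact. Each length needs a fresh folding prediction within the whole mRNA. She should also tabulate motifs, base composition and adenine-rich tracts, since such tracts can lift translation slightly and might hide a cost.

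**Question 3. What would justify attributing the remaining decline to length?**

She needs an independently designed, motif-free 500-nucleotide leader that shares only the opening 50 nucleotides and start codon context.

If its fluorescence per mRNA differs from that of her longest construct, sequence matters, and she must redesign and retest. Should the dimmer leader contain more cytosine, banning neighboring cytosines is the first thing to try, though its value is undemonstrated and it could enrich adenine. Blaming specific motifs requires mutating only those motifs.

If the pair agree, she should vary shared biases, such as adenine richness, at constant length. If that also leaves output unchanged, she should report a length effect for her reporter.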